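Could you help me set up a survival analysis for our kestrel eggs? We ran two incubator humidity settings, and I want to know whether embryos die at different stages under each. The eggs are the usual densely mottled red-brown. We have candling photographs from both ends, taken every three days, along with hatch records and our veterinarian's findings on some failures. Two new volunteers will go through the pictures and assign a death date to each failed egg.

Your curves will depend most on how those dates are assigned. Mottled shells can obscure vessels and blood rings, so volunteers who treat absent vessels as death may date losses too early.

First, have them grade the rim of the air cell in each blunt-end image, without knowing treatment or outcome. A well-defined rim suggests life, while an indistinct one suggests decomposition or infertility. Poor images count as missing. For borderline images, a uniformly dark, cleanly bounded shadow at the pointed end supports life.

Second, use hatched eggs to learn when the rim becomes reliably defined. Do not date deaths from blurring before then. Look for an early, expanding shadow with a clear edge to establish fertility, and report apparently infertile eggs separately.

Third, check each volunteer against hatched eggs and images taken after confirmed deaths, and calculate kappa between them. The cue has little validation, and I would not assume it transfers to kestrels.

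Finally, bracket each death between the last defined rim and the first persistently indistinct one, and compare treatments with an interval-censored survival model. Keep fertile eggs that never developed a defined rim as probable early losses. Because blurring can lag death, repeat the analysis with intervals starting one visit earlier.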